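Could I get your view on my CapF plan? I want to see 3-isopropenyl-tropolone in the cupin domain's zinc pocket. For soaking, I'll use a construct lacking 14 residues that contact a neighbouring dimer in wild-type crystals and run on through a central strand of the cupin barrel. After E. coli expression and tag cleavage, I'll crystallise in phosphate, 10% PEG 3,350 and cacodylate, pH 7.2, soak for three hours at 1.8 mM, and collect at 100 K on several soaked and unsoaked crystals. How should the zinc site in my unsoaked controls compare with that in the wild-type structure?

A cupin holds its metal with side chains presented by the strands of a small β-barrel, and each strand is positioned by hydrogen bonds to its neighbours. Trimming a surface loop to change crystal packing often leaves all that intact. Your deletion, though, continues through a central strand. That removes backbone partners and core packing, and forces the remaining chain to bridge the gap. I can't see the zinc ligands being likely to stay in place.

So I would expect the unsoaked site to differ from wild type, probably being distorted or disordered, with weak or absent zinc. The protein might be insoluble altogether. Even crystals wouldn't reassure me, since the reductase domain could fold and support a lattice by itself. Comparing soaked and unsoaked crystals wouldn't help, because both carry the defect, and a failed soak would say little about intact CapF.

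I'd delete only the exposed contact residues and keep the strand, or co-crystallise the wild type. Before soaking a redesigned construct, confirm its zinc content and ligand binding.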